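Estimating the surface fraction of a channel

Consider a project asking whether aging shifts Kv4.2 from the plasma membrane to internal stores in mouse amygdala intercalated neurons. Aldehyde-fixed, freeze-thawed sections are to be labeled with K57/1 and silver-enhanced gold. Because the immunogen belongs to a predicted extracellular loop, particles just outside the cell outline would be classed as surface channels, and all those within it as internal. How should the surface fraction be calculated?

Establish which side of the plasma membrane carries specific gold before defining either class. In this preparation, K57/1 particles line the cytoplasmic side, even though the immunogen suggests the opposite. The proposed rule would assign plasma membrane labeling to internal stores and make the surface fraction appear close to zero at every age.

Begin with three categories: outer membrane edge, inner membrane edge and deeper cytoplasm. Use one distance limit for membrane association throughout. Score Kv4.2 knockout sections in the same way, together with wild-type sections labeled by an antibody to the channel's C-terminus. Inner-edge gold qualifies as specific when it is missing from the knockout and the second antibody yields the same pattern. P-face labeling on replicas supplies independent confirmation of the side. The mechanism behind this placement is unresolved, but the calculation does not depend on it.

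The surface fraction is then M/(M + C), where M is specific plasma membrane gold and C is specific gold deeper in the cell. Assign the validated inner-edge particles to M in every age group.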